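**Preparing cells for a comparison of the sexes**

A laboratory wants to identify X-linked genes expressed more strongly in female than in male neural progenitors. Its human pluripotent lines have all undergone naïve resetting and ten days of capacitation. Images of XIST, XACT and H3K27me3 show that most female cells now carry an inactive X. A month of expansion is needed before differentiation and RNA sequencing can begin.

The gene list depends on the inactive X staying silent during that month. If silencing erodes, reactivated genes can pass for natural sex differences.

The main safeguard is to expand in E8. XAF (XAV939, Activin A and FGF2) looks like the natural sequel to capacitation because it maintains Wnt inhibition, but erosion proceeds faster in it. XIST can disappear within two months in XAF, whereas it persists over that period in E8. The reason is unknown.

1. When capacitation ends, bank cells, extract baseline RNA and fix coverslips.
2. Plate all lines, including the male controls, in E8 on Geltrex. Keep them in 5% oxygen and feed daily.
3. Passage with 0.5 mM EDTA or TrypLE, and supply 10 µM ROCK inhibitor for 24 hours. Whether these handling details affect erosion is untested.
4. Compare XIST with the baseline by quantitative PCR every few passages. This shows a trend but cannot prove inactivation, since naïve cells also express XIST.
5. Combine H3K27me3 immunostaining with XIST and XACT RNA-FISH at baseline, near three weeks and at harvest. Overlapping XIST and H3K27me3 domains mark an inactive X. Loss of both, with biallelic XACT, marks erosion. Biallelic XACT alone can occur after recent inactivation, and neither bulk XACT nor a karyotype settles the matter.
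6. Differentiate as soon as possible. Restart from the bank if the eroded fraction keeps climbing.
7. Check candidate genes by nascent RNA-FISH or single-cell allelic expression, without assuming random inactivation.

Support for the medium choice is limited, especially at late times. To verify it for a given line, divide one capacitated batch between media and follow the eroded fractions. E8 neither reverses erosion nor prevents it indefinitely. Resetting also erases most imprints, and capacitation does not restore them, so questions requiring intact imprinting need another route.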